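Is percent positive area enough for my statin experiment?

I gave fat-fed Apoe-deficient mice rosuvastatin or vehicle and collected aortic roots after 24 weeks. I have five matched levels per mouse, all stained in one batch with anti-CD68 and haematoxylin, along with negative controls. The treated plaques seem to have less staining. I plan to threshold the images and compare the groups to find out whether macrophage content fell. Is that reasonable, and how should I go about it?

The standard approach is to treat stained area as macrophage content, and its weakness is that a marker may label different shares of the macrophages in different groups. That happens with Mac-2 (galectin-3). It misses more cells as plaques advance and fewer under statin treatment, so it can conceal a real reduction. The remedy is to measure the total with a broader marker and report the Mac-2-positive fraction on its own.

You stained for CD68, which is that broader marker. It detects macrophages whether or not they carry galectin-3, so go ahead as planned.

1. Have someone code the slides, and image them all with the same settings.
2. Outline the entire plaque at each of the five levels. Exclude folds and tears by a rule that you fix beforehand.
3. Choose one threshold with the help of your negative controls, check it on a few coded images, and apply it throughout.
4. Record CD68-positive area and plaque area for every section.
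5. For each mouse, calculate 100 × summed positive area / summed plaque area. Keep the mean absolute positive area as well, since a percentage can move when other plaque components change.
6. Compare groups with one value per mouse, using Welch's t-test if the distributions are suitable. Give the difference and its confidence interval, and plot the individual animals.

If the rosuvastatin group is convincingly lower, report reduced macrophage content as measured by CD68-positive area. You need no galectin-3 stain or correction factor to say so.

The ordinary limits of CD68 still apply. Smooth muscle cells can express it, so check overlap with smooth muscle actin, bearing in mind that only lineage tracing settles origin. Any further claim about stability would require collagen, smooth muscle and necrotic core measurements.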